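A good digest with micrococcal nuclease can be misread as proof that a fixed tissue section is open to enzymes generally. Thick liver sections pass that test yet are poorly cut by MboI, which is used to map chromosome contacts. Being larger, it possibly moves less freely through the tissue, and it needs sections near 10 µm.

Proteomics has its own false reassurance. Neat trifluoroacetic acid kills Staphylococcus aureus and releases a normal amount of protein, but far fewer peptides are identified than after mechanical breakage, possibly owing to incompletely disrupted walls. In both fields, a convenient check succeeds while the material of interest may remain out of reach.

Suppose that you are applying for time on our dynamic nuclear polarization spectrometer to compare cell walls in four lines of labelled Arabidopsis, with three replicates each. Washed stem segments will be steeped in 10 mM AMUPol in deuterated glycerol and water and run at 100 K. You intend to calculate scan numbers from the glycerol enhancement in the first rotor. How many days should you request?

We could not say from that measurement, which uses the most exposed component to speak for a sheltered one. Where entry is difficult, such a proxy flatters the preparation. Glycerol enhancement is your equivalent of the nuclease digest or protein yield, and it could look excellent while the radical scarcely polarizes the walls. You would book too little time and collect twelve noisy spectra.

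Our concern comes from fungal mycelium, where mixing alone can leave the wall unenhanced no matter how long it continues. Grinding in the radical solution gives roughly 30-fold enhancement, probably through better penetration, which means a 900-fold difference in averaging time. One fungus cannot settle the matter for stems, so request a short pilot. Bring a steeped sample and another made by grinding 5 mg in 50 µL of solution for 10–15 minutes. Measure enhancement and buildup time on the wall peaks at 99–105 ppm. Prepare all twelve samples by the more sensitive method, and base your request on its wall signal.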